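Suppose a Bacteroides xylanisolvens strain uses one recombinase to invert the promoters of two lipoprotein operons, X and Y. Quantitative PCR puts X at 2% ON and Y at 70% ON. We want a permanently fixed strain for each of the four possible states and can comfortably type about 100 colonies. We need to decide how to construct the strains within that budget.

Each cell holds one state, and deleting its recombinase preserves that state. Deletants therefore sample the starting population.

Assuming independent switches, X-ON/Y-OFF has frequency p = 0.02 × 0.30 = 0.006. The chance that n independent clones all miss it is (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p), or about 500. Shared descent from one integrant can worsen the odds.

With n capped at 100, we must raise p to about 3% or more. That requires renewed switching with less bias, which plasmid-borne recombinase can provide. Switching must then stop, so the plasmid must be a replicating one that cells can lose.

The procedure follows. Introduce such a plasmid into any one deletant, grow under selection until both switches are well mixed, passage without antibiotic, and type clones confirmed to be plasmid-free. If p reaches 0.10, about 30 clones suffice.

The algebra does not guarantee that increase, and experimental support is limited to one system. Measure the new frequencies by qPCR and recalculate n. If a state stays out of reach, install it by allelic exchange.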